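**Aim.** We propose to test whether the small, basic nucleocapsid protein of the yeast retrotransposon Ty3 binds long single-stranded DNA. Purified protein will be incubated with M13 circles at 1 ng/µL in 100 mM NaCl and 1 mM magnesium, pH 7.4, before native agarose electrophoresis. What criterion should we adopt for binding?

**Assessment.** You are pairing a slack polymer with something that may fasten its segments together. Wherever that happens, the smaller outline can more than repay the added load, and the complex migrates faster. If the Ty3 protein collapses M13, a criterion based on retardation could label a good binder inactive.

Mature HIV-1 NCp7 behaves this way: near saturation, with magnesium, it compacts dilute circles into a band ahead of free DNA, while smears arise from separate aggregation. For Ty3 this is only a suspicion, and its thresholds must be measured.

Accept a reproducible, dose-dependent shift in either direction. Titrate widely around 0.3 µM protein, about one per ten nucleotides, beside a DNA-only lane. Where smears appear, dilute both partners at a fixed ratio, which should favour a fast band if Ty3 acts similarly. Check any such sample for individual compact particles by atomic force microscopy.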